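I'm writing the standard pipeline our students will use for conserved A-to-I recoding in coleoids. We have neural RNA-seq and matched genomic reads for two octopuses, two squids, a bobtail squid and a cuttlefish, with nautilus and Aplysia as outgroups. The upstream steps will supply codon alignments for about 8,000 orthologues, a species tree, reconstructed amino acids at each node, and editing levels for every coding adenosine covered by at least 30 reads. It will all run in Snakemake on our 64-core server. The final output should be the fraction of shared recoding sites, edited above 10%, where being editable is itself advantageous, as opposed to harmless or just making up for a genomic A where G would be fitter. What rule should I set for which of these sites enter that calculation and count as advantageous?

The obvious rule would take sites edited above 10% in all six coleoids, discard those restoring an ancestral amino acid, and call the rest advantageous. Measurement is not its main weakness. Matched genomic reads exclude most polymorphisms, and although 30 reads give noisy estimates near 10%, that mainly blurs the boundary.

Ancestry is a more serious limitation. Restoration suggests compensation, but G can be fitter even where its amino acid never occurred before. A novel amino acid, high editing or an excess over synonymous editing therefore cannot show that editability itself helps. An editable A must outperform both a fixed G and an unedited A.

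The evidence for that lies in how rarely lineages switch to either alternative. Requiring editing in every species would delete exactly those events, as would building the list solely from the adenosine table. Replacements by G must come from the codon alignments. Avoidance of G is also insufficient alone, since partial editing can be harmless where complete replacement is harmful. Finally, six species provide too few changes to classify individual sites, so inference must be pooled.

The rule should admit sites edited above 10% in one designated octopus and one designated squid, whatever their state in the other four coleoids. Those four then supply the outcomes: editing retained, editing lost, G fixed or another substitution, with poorly covered adenosines treated as missing. Restorative and nonrestorative classes count as supporting advantage only if both G fixation and editing loss are rarer than at identically selected synonymous sites matched for editing level and sequence context. The output should be a model-based fraction of sites constrained against both changes, with an interval bootstrapped by gene and no individual labels. Confidence is high in this logic, but low that six species will yield a narrow estimate.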